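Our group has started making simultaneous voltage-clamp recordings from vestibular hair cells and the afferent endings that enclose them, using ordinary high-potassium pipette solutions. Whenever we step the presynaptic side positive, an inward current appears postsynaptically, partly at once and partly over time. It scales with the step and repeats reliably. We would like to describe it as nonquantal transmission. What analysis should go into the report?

First establish that the presynaptic electrode was still sealed onto a cell during the very sweeps you want to report. Once unsealed, it ejects K+ with every positive command, and the calyx response can be just as reliable, graded and two-phased as yours.

Turn leak subtraction off. Pulses of ±10 mV from −100 mV should produce membrane capacity transients, and the full step family should reveal voltage-gated currents and tails. Failure leaves square responses to small pulses and, after offset correction, a linear current-voltage plot passing through zero. Go by shape, since a healthy hair cell can conduct almost as much as a bare electrode.

Then turn to the calyx. Real responses from negative holding potentials develop gradually and fall abruptly before a multicomponent decay, whereas artifactual jumps are symmetric. Give the calyx its own +10 mV pulse too. A slow time constant agreeing with the evoked one to about 10% favors artifact.

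Drop failed sweeps and show both raw channels in the report. Resistance to glutamate blockers cannot replace this evidence, because applied K+ resists them as well.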